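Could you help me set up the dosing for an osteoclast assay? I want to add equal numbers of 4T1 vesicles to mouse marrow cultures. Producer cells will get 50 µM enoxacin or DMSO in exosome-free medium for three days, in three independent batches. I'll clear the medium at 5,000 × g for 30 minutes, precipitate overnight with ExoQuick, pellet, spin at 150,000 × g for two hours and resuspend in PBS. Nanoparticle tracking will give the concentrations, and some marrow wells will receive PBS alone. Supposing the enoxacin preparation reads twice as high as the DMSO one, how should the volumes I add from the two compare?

Let's start with the arithmetic: particles delivered equal concentration times volume, so we need to know whether a twofold reading means twice the vesicles.

Tracking counts anything that scatters light, and ExoQuick brings down protein aggregates and lipoproteins too. Our 5,000 × g spin also leaves some small debris. Both preparations get the same medium and handling, though, and a shared background would tend to shrink a difference. To create the whole doubling, extra material would have to make up half the enoxacin count. Drug crystals are unlikely, since 50 µM is only about 16 µg/mL, well below its solubility. Extensive cell death could supply enough debris, but we have little reason to expect it at this dose, and a look at viability at harvest would reveal it.

We should also ask whether enoxacin travels with the pellet, because it inhibits osteoclast formation at micromolar concentrations. It is a small, soluble molecule that should mostly leave with the two supernatants. If each pelleting dilutes it roughly twentyfold and the well another twentyfold, we are below 10 nM. It would take very strong retention in the pellet to matter.

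So we add half the volume of the enoxacin preparation and make up the difference with PBS. For example, 20 µL of the DMSO preparation is matched by 10 µL of the enoxacin preparation plus 10 µL of PBS, and control wells get 20 µL of PBS. We calculate this from each batch's own dilution-corrected reading and report the dose as particles per well.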